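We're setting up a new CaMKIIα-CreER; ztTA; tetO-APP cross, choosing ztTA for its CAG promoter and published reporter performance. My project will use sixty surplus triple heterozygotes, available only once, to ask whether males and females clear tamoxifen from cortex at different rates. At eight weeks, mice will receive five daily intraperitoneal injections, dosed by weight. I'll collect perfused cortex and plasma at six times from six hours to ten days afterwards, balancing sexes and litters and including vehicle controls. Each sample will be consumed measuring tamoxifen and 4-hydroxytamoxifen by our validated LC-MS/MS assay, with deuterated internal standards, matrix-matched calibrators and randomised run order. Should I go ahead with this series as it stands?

I only get these animals once, so I need to know whether anything could spoil a comparison of drug concentrations between the sexes. The new cross is the obvious worry, since good reporter performance doesn't guarantee that ztTA will drive useful APP expression in cortex. But I'm measuring tamoxifen and its metabolite directly, and their disposal requires neither recombination nor tTA. Even a silent transgene would leave my question intact.

What if induction works very well? Amyloid could eventually alter vessels and the blood-brain barrier, but my last mice will be about ten weeks old, with at most two weeks of expression. Substantial pathology by then is unlikely, and both sexes share the genotype.

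Next I check the numbers. If I allow twelve vehicle controls, I have four treated mice per sex at each time. That could miss a subtle difference, but the slopes draw on up to twenty-four animals per sex, and their confidence intervals will show what I can exclude. From memory, these compounds leave mouse brain over roughly a week. The last samples may fall below quantification, but six times starting at six hours should cover the decline even if that recollection is somewhat off.

Males will be heavier, and the sexes may absorb or metabolise the drug differently. Dosing by weight handles size, while the time course separates a higher starting concentration from a slower fall. Lingering drug in fat or at the injection site could sustain cortical levels, but paired plasma will show whether cortex is simply following the circulation. Perfusion deals with residual blood.

Consuming each sample would worry me with an untested assay. Mine is validated, with internal standards and matched calibrators covering recovery and ion suppression, and randomisation keeping drift from mimicking a sex effect.

I see no risk here that warrants changing the design, so I'll go ahead as planned.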